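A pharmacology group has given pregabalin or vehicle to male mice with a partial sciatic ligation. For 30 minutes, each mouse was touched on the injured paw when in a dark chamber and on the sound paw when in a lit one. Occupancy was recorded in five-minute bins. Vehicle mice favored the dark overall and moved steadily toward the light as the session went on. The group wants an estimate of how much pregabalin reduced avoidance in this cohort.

Write a mouse's percent time in light as L(t) = b + a(t) + error, where b is its starting preference and a(t) is avoidance acquired since the first bin. Subtracting the first bin from the last cancels b, leaving a shift that estimates learning.

Suppose vehicle animals shift by A on average and the drug removes a fraction f. Treated animals then shift by (1 − f)A, so the vehicle-minus-drug difference is fA. When A is zero, that difference vanishes however good the drug is.

In a balanced cohort of both sexes, the pooled difference is the average of their two fA values. If one sex never learns, the estimate halves, which is why mixed cohorts need their controls checked by sex.

Here every mouse is male, and the vehicle group already shows the required rise. No second sex can dilute the estimate, so the ordinary two-group comparison applies. Subtract the mean pregabalin shift from the mean vehicle shift and attach a Welch confidence interval. Review crossings for sedation and withdrawal thresholds for sensory relief, then report the result as applying to males.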